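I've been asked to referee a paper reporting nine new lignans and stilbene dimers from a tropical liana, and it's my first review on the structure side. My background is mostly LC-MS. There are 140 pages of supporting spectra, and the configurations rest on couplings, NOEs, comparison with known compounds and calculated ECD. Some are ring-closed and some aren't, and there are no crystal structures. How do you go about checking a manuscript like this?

Check each compound in the order formula, connectivity, relative configuration and absolute configuration, because each depends on the one before. Do the most fully argued compound first, then concentrate on the open-chain ones, where errors are likeliest. Allow a couple of days.

1. Recalculate the formulas, mass errors and unsaturation counts, and match them to the NMR carbon and proton counts.
2. Compare the tables with the actual spectra. Look for missing or unexplained peaks, cropped regions and coupling partners with different J values.
3. Find each key HMBC correlation in the spectrum and ask whether another linkage or methoxy position would fit equally well.
4. For rings, check the NOEs against a 3D model of each possible diastereomer. Five-membered ring couplings, including those of dihydrobenzofurans, rarely settle cis versus trans alone, and a missing NOE is weak evidence.
5. For open chains, distrust NOEs without conformational analysis. Erythro and threo coupling rules need closely matched compounds in the same solvent. Otherwise, ask for carbon-proton couplings, a cyclic derivative or DP4+. For 8-O-4' stilbene dimers in DMSO-d6, both isomers can give practically the same H-7'/H-8' coupling and NOEs, so a literature match on those settles nothing. If both were isolated, ask for their C-7' and C-8' shifts, usually slightly higher in threo, and for 7'-alcohols the couplings in acetone-d6, where threo should be larger. Check how separate groups of stereocentres were related, too.
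6. For ECD, expect a conformer search, Boltzmann weighting, the level of theory, solvent model, any wavelength shift and coordinates. A match usually chooses between enantiomers and cannot rescue an uncertain relative configuration. Weak rotations or ECD curves warrant chiral HPLC, since these compounds are often racemic or nearly so.
7. Look up the key comparison papers to see how those configurations were established, and search the structures in SciFinder or Reaxys for novelty.
8. Consider artefacts, especially benzylic methyl or ethyl ethers. LC-MS of a fresh extract made without that alcohol is a fair request.

Write your report by compound, distinguishing wrong from unproven, and offer the choice of more evidence or a softer claim. Lack of crystals is normal here. Tell the editor where your expertise ends, so someone else can scrutinise the calculations.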